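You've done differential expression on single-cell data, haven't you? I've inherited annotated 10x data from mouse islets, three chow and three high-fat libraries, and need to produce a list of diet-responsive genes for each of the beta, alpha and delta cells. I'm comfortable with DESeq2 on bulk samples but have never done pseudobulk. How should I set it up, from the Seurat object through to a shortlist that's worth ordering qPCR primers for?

Your DESeq2 experience covers nearly all of it: sum the raw counts per library within each cell type, then run three separate analyses, each three versus three. I'm assuming each library came from a different mouse or independent pool.

1. Check the inherited labels and remove doublets. If you have the raw matrices, run SoupX per library with roundToInt = TRUE, because ambient hormone RNA is heavy in islets.

2. Tabulate cells by library and type. Aim for at least 30 per combination and drop those under about 10. Delta cells will probably be limiting.

3. Run AggregateExpression(obj, assays = "RNA", group.by = c("celltype", "library")) and split the columns by cell type. Seurat may change underscores to hyphens, so check that your metadata still match.

4. Keep genes with at least 10 counts in three libraries, and inspect a PCA of the vst values for outliers.

5. Fit design = ~ diet with chow as the reference, adding prep day or sex only if it varies within diets. Shrink fold changes using lfcShrink with apeglm.

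6. Shortlist genes with adjusted p below 0.05, an absolute shrunken log2 fold change above about 1, and consistent replicates. Favor those detected in at least 10 to 20% of cells in the higher group, and relax to 0.6 if the list is thin.

7. Screen out artifacts. Ins1, Ins2 or Iapp changing in alpha or delta cells may be beta cell contamination, while Fos, Jun and heat shock genes often reflect dissociation.

If delta cells yield little, that may just be low power, and GSEA on the Wald statistic can still reveal pathways. Avoid falling back on per-cell tests, which treat cells as replicates and inflate significance.

Order primers for five to ten genes per cell type, plus two reference genes that are stable in your data, and validate in new mice. Whole islets can work for strong beta cell hits, but alpha and delta hits usually need sorted cells or RNAscope, because a high-fat diet shifts islet composition.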